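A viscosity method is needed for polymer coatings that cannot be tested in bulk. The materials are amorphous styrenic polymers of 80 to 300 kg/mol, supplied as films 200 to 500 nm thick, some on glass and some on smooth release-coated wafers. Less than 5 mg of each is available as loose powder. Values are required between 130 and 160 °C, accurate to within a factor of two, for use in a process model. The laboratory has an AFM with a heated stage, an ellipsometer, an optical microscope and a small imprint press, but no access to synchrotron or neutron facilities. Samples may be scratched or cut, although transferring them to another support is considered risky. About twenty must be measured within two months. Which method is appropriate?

Imprint a shallow grating into each coating and follow its decay on the heated AFM stage. This needs no transfer, and a factor of two is realistic provided you account for slip on the release-coated wafers.

- Measure each thickness by ellipsometry or AFM across a scratch, since it enters roughly cubed.
- Use a release-treated stamp with periods of about 2, 5 and 10 µm and a depth of 20 to 40 nm. Press at around 160 to 170 °C, hold for 15 to 30 minutes to relax stress, and cool before separating.
- Track the fundamental Fourier amplitude, discard the early transient, and fit an exponential. Calibrate the surface temperature, as 3 °C can mean a factor of two near 130 °C.
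- For long periods, viscosity is γh³q⁴τ/3, where γ is about 30 mN/m, h is thickness, q is 2π divided by the period and τ is the decay time. Use the full Stokes solution once qh exceeds about 0.3. A 300 nm film at a million Pa s loses a 5 µm grating with a decay time of roughly half an hour.
- Measure at three temperatures and fit a WLF curve. Use short periods for slow samples and long ones for fast, batching the slowest in an oven so that twenty fit into two months.

Slip lowers the apparent viscosity by about 1 + 3b/h at long periods, where b is the slip length. For polystyrene of these molecular weights flowing slowly on smooth amorphous fluoropolymer, b is around 300 nm, so your films could read three to six times too low. Other polymers, release coatings and faster flows may differ, so calibrate each polymer and coating type. Spin 2 mg of the powder onto bare silicon, anneal it alongside the supplied film, and fix that viscosity while fitting only b. For the remaining samples, fit viscosity and slip length together across the periods, since shorter ones feel the substrate less, and check b against the calibration, as a good fit alone may not separate the two. Validate the whole procedure first with a polystyrene standard.

If imprinting fails, use the powder to make stepped bilayers on silicon and fit their levelling. That avoids slip, although it loses the coating's processing history. I would avoid scratch healing or dewetting as the main method, because exposed substrate introduces contact-line effects that are hard to separate from viscosity.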